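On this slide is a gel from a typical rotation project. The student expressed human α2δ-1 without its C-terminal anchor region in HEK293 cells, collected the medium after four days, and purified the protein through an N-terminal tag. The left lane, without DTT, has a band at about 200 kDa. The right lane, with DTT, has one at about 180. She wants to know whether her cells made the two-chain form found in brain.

Most of you will say yes, because reduced single chains usually run more slowly, and twenty kilodaltons looks about right for δ. Yet this kind of construct gives that very pattern while mostly uncleaved. We do not know why. Her protein is probably one chain, perhaps with a small cleaved fraction, and she must ask two questions to find out.

First, does the reduced main band still contain the C-terminus? Her tag is at the wrong end, so she should blot both lanes with a δ antibody, keeping the region around 25 kDa and below on the gel. Strong signal at 180 with little down there means little cleavage.

Second, does the molecule really get lighter? She should treat an aliquot with 10 mM DTT overnight at 4 °C, desalt it, and compare it with unreduced protein by linear-mode MALDI-TOF. Losing δ would cost about 11 kDa plus sugars, while an uncut chain keeps essentially the same mass.

If the answers conflict, she should reduce again under denaturing conditions. And do not extend her result to brain, where the anchored protein is normally processed.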